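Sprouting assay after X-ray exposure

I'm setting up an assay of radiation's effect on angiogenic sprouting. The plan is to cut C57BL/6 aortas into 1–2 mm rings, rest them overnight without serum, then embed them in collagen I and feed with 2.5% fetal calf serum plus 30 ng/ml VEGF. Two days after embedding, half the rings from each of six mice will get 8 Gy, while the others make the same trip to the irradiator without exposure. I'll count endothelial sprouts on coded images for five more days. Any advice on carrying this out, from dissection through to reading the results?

Sprouts grow from a ring's endothelium with support from pericytes and fibroblasts. Signals from those irradiated neighbours may contribute to any change, but they are part of the vessel's response, which is what you are measuring. Your paired design suits that question.

Strip fat from the thoracic aorta without stretching it or letting it dry, flush out the blood, and cut evenly, avoiding branches. Keep the neutralised collagen on ice, embed one ring per well in a consistent orientation, and let it set at 37 °C before feeding. Randomise rings within each mouse onto separate sham and exposure plates, aiming for four to six per arm. Image just before irradiation, and feed every two or three days.

Count daily through the gel's depth, scoring connected cords and ignoring scattered spindle cells. Confirm their identity at the end with CD31 or BS-I lectin. Keep non-sprouting rings as zeros, average by mouse and treatment, and compare the six pairs on a prespecified day. Consistently lower counts would mean that 8 Gy inhibits sprouting.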